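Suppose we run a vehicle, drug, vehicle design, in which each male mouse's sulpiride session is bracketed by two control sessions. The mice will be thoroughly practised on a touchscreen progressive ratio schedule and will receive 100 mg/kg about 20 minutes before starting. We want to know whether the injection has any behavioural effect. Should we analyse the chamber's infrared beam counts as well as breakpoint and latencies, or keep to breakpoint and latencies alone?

Analyse the beams as well. The reason follows from how each number is produced.

A mouse that breaks a beam N times in T minutes has a rate R = N/T. All its crossings contribute, whether or not they earn anything. Breakpoint is the last response requirement completed, with no division by time. Collection latency and post-reinforcement pause are timed, but cover only short, heavily rehearsed parts of the session.

Now multiply the pace of crossings by a factor k, below 1. The rate becomes kR, but nothing forces the other measures to follow. A mildly slowed mouse might reach the same endpoint, or trained, cued actions might resist dopamine blockade. Neither explanation is established, but the disagreement is real. With this regimen given intraperitoneally, expect k to be about 0.7 at both ends of the chamber, with no clear change in the three task measures. Those measures alone would lead you to call an active drug inactive.

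The calculation must therefore keep them apart.

1. Count breaks during the task at a front beam 6 cm from the screen and a rear beam 3 cm from the magazine. Divide each count by session duration.
2. For each mouse, average the two vehicle sessions to obtain V, separately for front rate, rear rate, breakpoint and each latency. Call the drug value D.
3. Remove the differing units by calculating C = 100 × (D − V)/V. For a rate, this equals 100 × (k − 1). Slowing makes C negative for rates and positive for latencies.
4. Across n mice, calculate each 95% confidence interval as mean C ± t × SD/√n, using n − 1 degrees of freedom.
5. Compare the intervals. Performance counts as spared only if the task intervals exclude a meaningful change.

If only the rates clearly fall, report reduced activity with no detected change in task performance at that dose and delay.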